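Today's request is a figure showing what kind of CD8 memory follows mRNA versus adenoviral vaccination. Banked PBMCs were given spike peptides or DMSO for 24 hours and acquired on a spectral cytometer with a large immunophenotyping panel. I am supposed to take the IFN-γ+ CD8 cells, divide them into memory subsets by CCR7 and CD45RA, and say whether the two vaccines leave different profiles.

Every slice of this figure depends on who gets into the IFN-γ+ gate. By 24 hours, cytokine from spike-specific cells has had time to draw in MAIT, γδ and NK cells, and together they can dominate IFN-γ production. MAIT cells worry me most, since they are usually CD8+ and already look like effector memory cells. A group with more of them would seem to have a different kind of vaccine memory.

Subtracting DMSO subset by subset leaves this untouched, as the bystanders fire only where true responders supply IFN-γ. CD69 rises on both, so it cannot separate them. I have to remove them by lineage, in this order:

1. I will start with living, single CD3+ lymphocytes, leaving NK cells behind.
2. I will gate away TCRγδ+ cells.
3. I will gate away Vα7.2+CD161-high cells, or MR1/5-OP-RU tetramer-positive cells if that reagent was used. Cutting on CD161 or Vα7.2 alone would sacrifice conventional cells. I can also drop Vα24-Jα18+ invariant NKT cells.
4. I will draw CD4 and CD8 gates on what survives, followed by IFN-γ and the memory quadrants.
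5. I will express each responding subset as a percentage of conventional CD8 cells and subtract its DMSO counterpart. Then I can calculate profiles, provided enough events remain.

For quality control, I will overlay the original positive events on the lineage plots and compare each person's profile before and after cleaning. Fewer MAIT cells in the peptide well than in DMSO would suggest marker downregulation and incomplete removal.

If markers are missing or unstable, I will request an eight-hour stimulation, first piloting it against 24 hours in several donors. Any lingering doubt calls for anti-CD119 at 10 μg/ml before stimulation, with an isotype control, which should suppress bystanders and preserve conventional responses. I do not know how far the profiles will shift until I regate.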